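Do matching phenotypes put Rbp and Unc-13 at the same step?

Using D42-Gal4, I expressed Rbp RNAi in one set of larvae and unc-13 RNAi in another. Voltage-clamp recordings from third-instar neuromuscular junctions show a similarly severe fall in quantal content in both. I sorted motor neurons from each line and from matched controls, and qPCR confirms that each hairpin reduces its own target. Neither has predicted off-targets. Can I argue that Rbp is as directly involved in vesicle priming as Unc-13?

Best answer: Not yet, because both lines may be short of Unc-13. Long-term Rbp knockdown can take unc-13 transcripts to around half of normal and bring the synaptic protein close to direct-knockdown levels. Either hairpin can also reduce cac and Rim. Testing each line for only its own target hides this overlap.

Measure Rbp, unc-13, cac and Rim in all three genotypes. Using each primer pair's amplification factor E, find E^(control Ct − knockdown Ct) and divide by the geometric mean of that figure for two stable references. Collect enough biological replicates to resolve a 30–50% reduction, and read the confidence intervals, since a nonsignificant change doesn't establish preservation. Rbp may well stay normal under unc-13 RNAi.

Next, compare summed Unc-13A staining per Brp-positive active zone across the lines. If it is low in your Rbp animals, report them as a combined perturbation. Check the coupling with an Rbp mutant or non-overlapping hairpin, then restore Unc-13A and see what defect remains. How much of the Rbp phenotype comes from Unc-13 loss is still unsettled.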